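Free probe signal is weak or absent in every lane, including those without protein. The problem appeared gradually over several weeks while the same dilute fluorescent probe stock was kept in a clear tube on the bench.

Your probe stock has most likely photobleached. Weeks of room light will fade many fluorophores, and weak signal in the protein-free lanes puts the problem in the probe or its detection. Bleaching is irreversible, so make a fresh dilution from a concentrated stock kept frozen in the dark, or reorder if there is none.

Two other things may have contributed. Dilute DNA sticks to ordinary plastic, which matters at low nanomolar concentrations, and trace nuclease or microbial growth can degrade it at room temperature, especially in water. Fresh probe and better storage fix both.

To confirm, run equal nominal amounts of old and fresh probe without protein, say 10, 50 and 200 fmol, and scan in the dye's channel. A bright fresh probe beside a faint old one settles it. If you want the cause, include about 5 ng of each, if you have enough, and post-stain with SYBR Gold after scanning. A normal DNA band with little label fluorescence means bleaching, a smear or faster products mean degradation, and little signal by either method suggests adsorption or complete digestion. This comparison works best with a red or infrared label that does not overlap the stain.

If the fresh probe is also faint, check the excitation, filter, gain and focus height, and image a spot of the concentrated stock or a sample known to work. Scan before staining or drying, and use low-fluorescence plates if imaging through glass.

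Store the replacement at 1 to 10 µM or higher in 10 mM Tris pH 8, 0.1 mM EDTA and 50 mM NaCl, as small aliquots in low-binding tubes, wrapped in foil at -20 °C. Dilute on the day into buffer containing 0.1 mg/mL BSA or 0.01% Tween 20, and cover the reactions and gel tank. Avoid simply loading more of the old stock, because bleached DNA still competes for protein and can distort your apparent affinity.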